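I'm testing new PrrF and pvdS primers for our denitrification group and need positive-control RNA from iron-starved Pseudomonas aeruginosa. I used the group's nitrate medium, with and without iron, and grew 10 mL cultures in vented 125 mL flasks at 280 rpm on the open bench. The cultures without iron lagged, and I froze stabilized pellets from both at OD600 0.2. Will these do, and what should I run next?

Leaving out iron is the standard approach, and its weakness appears when cells respire nitrate without oxygen. They then scarcely grow or induce PrrF and pvdS, so a lagging, iron-poor culture can make a useless positive control. The remedy there is to add calprotectin, which sequesters Fe(II), to iron-replete medium, allowing both growth and strong induction.

Your dilute cultures were shaken hard in vented flasks, however, so they had oxygen. Omission works under those conditions, and you should go ahead with your pellets.

1. Extract RNA with a method that retains small RNAs, then treat it with DNase.
2. Reverse-transcribe equal amounts, including controls without the enzyme.
3. Run a dilution series and melt curve for each primer pair to assess efficiency and specificity.
4. Normalize to a stable transcript and compare the two conditions.

Experience with iron limitation is mixed from lab to lab, so make sure that both targets clearly rise before you aliquot the RNA. Label it as aerobic, so that nobody takes it as validation of the group's anaerobic cultures.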